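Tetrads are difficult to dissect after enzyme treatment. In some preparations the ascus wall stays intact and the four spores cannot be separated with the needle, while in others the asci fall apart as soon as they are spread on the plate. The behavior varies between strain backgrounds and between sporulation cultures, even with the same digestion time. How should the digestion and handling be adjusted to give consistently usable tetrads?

Stop digesting for a fixed time, and run a short time course on each culture instead. Intact walls mean underdigestion, while scattered spores mean overdigestion or rough handling. Ascus walls vary with strain and culture age, so no single time will suit them all.

Assuming S. cerevisiae, wash a small amount of culture and resuspend it, just cloudy, in 50 µl of 1 M sorbitol with 0.5 mg/ml Zymolyase 20T, or about 0.1 mg/ml of 100T. Incubate at 30°C, and at 3, 6, 10 and 20 minutes move 10 µl into 100 µl of ice-cold sorbitol. At 400x, look for four spores that remain together but have relaxed from a tight pyramid into a looser diamond, with the wall barely visible. Dissect the earliest sample in which most look like this. Ice only slows the enzyme, so spread it soon.

- If walls stay intact, double the enzyme or extend the time. For stubborn strains, pretreat with 10 mM DTT for ten minutes to loosen the wall.
- If asci fall apart, compare a gently taken sample on a slide with what lands on the plate. Free spores on the slide call for two- to fivefold less enzyme, whereas breakup only on the plate points to handling. Check undigested cells too, since old asci can release spores unaided.
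- After digestion, never vortex or centrifuge. Use a cut tip, place 10 to 15 µl at the plate edge, and tilt it so that the drop runs in a line.
- For consistency, use similar cell densities and sporulation ages, and freeze single-use enzyme aliquots.

Use level plates dried for a day or two, because spores are hard to pick up from wet agar. To open a reluctant tetrad, rest the needle on it and tap the bench lightly. If a whole plate is slightly underdigested, leave it at room temperature for 30 to 60 minutes, as the carried-over enzyme often finishes the job.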